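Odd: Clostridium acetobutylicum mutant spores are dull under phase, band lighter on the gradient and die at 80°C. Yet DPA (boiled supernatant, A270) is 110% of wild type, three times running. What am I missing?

My bet is that much of your A270 isn't DPA. Dull, light, heat-sensitive spores look DPA-deficient, and repeating the reading just repeats any bias. In order of likelihood:

1. Other material is absorbing. Nucleotides and proteins from defective spores or contaminating cells also absorb at 270 nm, so spores with almost no DPA can read as high as wild type, even unboiled. How common this is in C. acetobutylicum is unknown, so read an equal, unboiled aliquot of each prep. A high reading that barely rises on boiling suggests background or leaked DPA. Scan the extracts with calcium added: Ca-DPA has peaks near 270 and 278 nm, whereas nucleic acid gives a broad hump at 260 nm.

2. Normalisation is inflating the result. Dull spores scatter less light and can plate poorly, so matching by OD or CFU loads extra mutant spores. Use chamber counts, and check that the assayed fraction is actually dull.

3. The DPA is there, but the core is too wet. Cortex or dehydration defects can cause this, as in B. subtilis dacB or spmAB mutants.

The quickest way to decide is a terbium fluorescence assay on freshly washed, equally counted spores. Boil for 20 minutes, spin, and read diluted supernatant in 50 µM TbCl3 with acetate buffer at pH 5.6 (excitation 272 nm, emission 545 nm), subtracting each prep's unboiled control. Avoid phosphate, and spike one mutant extract with DPA to check for quenching. If the spike is recovered, trust terbium over A270.

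If DPA is low, assay the spent medium and washes to see whether it was made but not retained. If it is normal, examine the cortex by thin-section EM.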